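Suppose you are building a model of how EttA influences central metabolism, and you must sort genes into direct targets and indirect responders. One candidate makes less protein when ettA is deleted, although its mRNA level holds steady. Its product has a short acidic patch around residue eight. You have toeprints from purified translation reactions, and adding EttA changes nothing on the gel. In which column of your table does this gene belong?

Those bands arise when reverse transcriptase runs into a ribosome sitting on the message. A ribosome that has fallen off blocks nothing, and falling off is probably what happens at some early acidic patches. Call this gene indirect now, and you may delete a real connection from your model.

So give yourself a way to hold the ribosome there. EttA-EQ2 binds at an empty E site but cannot hydrolyse ATP to get out. It catches some ribosomes at initiation, yet others travel far enough to be caught at the patch.

Set up six tubes: buffer, active EttA and the mutant, each with native message and with the patch neutralised to asparagine or glutamine. Begin at 5 µM protein, and use less mutant if you see only initiation. Include a retapamulin marker, ribosome-free controls and ladders.

Now look for an internal mutant band that neutralisation abolishes. Its P site lies about 15–16 nucleotides upstream, and it supports direct action, though it does not prove drop-off. Experience with this approach is slim, so test reporter point mutants before filling in your table.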